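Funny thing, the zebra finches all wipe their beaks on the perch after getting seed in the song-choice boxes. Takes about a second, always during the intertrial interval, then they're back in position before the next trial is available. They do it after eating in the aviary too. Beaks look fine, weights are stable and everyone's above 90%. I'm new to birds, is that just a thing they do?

Yes, that's just a thing they do. Beak wiping is ordinary grooming in zebra finches and most other songbirds. They give each side of the bill a quick stroke against the perch to clear off husk and seed dust, and it probably helps keep the edges in shape too. You'll also see it after drinking, during courtship and sometimes when they're mildly unsettled.

Yours do it after eating in both places, look healthy and are ready for the next trial, so there's nothing to fix and no reason to change the timing or exclude trials. Just include the perches in your usual cleaning, since that's where the residue ends up.

Since you're new to birds, one handy thing to know is that they shell their seed and often drop the husks back into the dish. A feeder can look full when there's little left to eat, so blow off the husks when you check it.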